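Stool fermentation assays are meant to measure the acids that bacteria make from digested food. However, some acid can arrive with the food, inexplicably surviving dialysis. Subtracting a water control leaves it counted as production.

X-ray scattering can likewise overcount metal bound to aggregated peptides, probably because the aggregates accumulate salt that a salt-solution blank misses. In each case, two sources are reported under one name.

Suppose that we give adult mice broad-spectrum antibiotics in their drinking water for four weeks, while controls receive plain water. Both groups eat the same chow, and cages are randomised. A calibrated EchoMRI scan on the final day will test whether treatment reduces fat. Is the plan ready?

Ask whether treatment adds a second source of signal, because controls cannot cancel what they lack. Antibiotics commonly enlarge the caecum.

| Reported quantity | Extra source | Missed by |
|---|---|---|
| Acid made | Digest acids | Water control |
| Metal bound | Probably salt | Salt blank |
| Body fat | Possibly caecal contents | Untreated mice |

Real fat loss could therefore be masked. This is untested with antibiotics, but EchoMRI variably registers the enlarged germ-free caecum as fat, and neither body-weight correction nor rescanning without it rescues the comparison.

Before running, make depot weights the primary outcome. One worker removes the caecum, and another, blinded, dissects interscapular brown, inguinal and visceral fat. Plot scanned fat against summed depot mass by group. Higher or more scattered readings in treated mice at the same depot mass would suggest caecal interference.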